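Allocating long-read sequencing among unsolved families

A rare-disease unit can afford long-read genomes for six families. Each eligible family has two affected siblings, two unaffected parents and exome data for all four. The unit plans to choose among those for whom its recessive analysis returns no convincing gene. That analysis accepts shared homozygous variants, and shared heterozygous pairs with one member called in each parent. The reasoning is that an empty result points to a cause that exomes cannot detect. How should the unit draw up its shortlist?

An empty result from this analysis does not show that the cause is beyond the exome's reach. When a parent carries a causal variant that the pipeline does not report, the gene fails the inheritance rule and disappears. Both variants remain correctly recorded in the children. An ATG12 splice-region variant is known to be lost this way, and long reads for such a family would be spent rediscovering variants already on file.

Before allocating anything, reanalyze every eligible family.

1. Set the parents' files aside. From the siblings, list each gene with at least two shared heterozygous variants at an allele frequency below 0.01. This is the essential change, because a selection that uses no parental calls cannot be defeated by a missing one.

2. Make sure the list admits splice-region variants and genes not yet linked to disease.

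3. Restore the parental data and annotate the origin of each variant. Preserve any pair containing a variant with no call in either parent.

4. Display both parents' aligned reads at those positions before ruling on the pair. The inspection takes little time and can bring an unreported allele to light.

5. Test segregation of credible pairs by Sanger sequencing, and assess suspected splice effects in RNA.

The number of families this will rescue is hard to predict, since other genes and pipelines may be affected to different degrees. The unit can examine its own pipeline with one sequenced family. It should collect the well-supported rare variants present in both siblings but called in neither parent, then look at the parental reads. A parent who clearly carries any of them is sufficient reason to retire parental calls as a hard filter. Even if that check is clean, every family still gets the reanalysis.

Families with a credible pair should go to targeted confirmation, and the six long-read places should go to families still unexplained after these steps.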